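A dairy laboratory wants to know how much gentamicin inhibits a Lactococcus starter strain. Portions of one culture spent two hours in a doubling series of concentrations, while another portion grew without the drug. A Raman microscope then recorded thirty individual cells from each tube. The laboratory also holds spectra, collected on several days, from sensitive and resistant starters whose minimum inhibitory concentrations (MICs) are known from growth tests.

Decide whether each cell has changed, in either direction, before combining any cells. The reason follows from how a treated population can be made up.

Write a cell's spectrum as x = μ + sv + ε, where μ is that strain's untreated spectrum that day, v is the drug's signature and ε is noise. Near the MIC, some cells may gain nucleic-acid intensity and lose protein intensity (s = +1), some do the reverse (s = −1), and others stay unchanged (s = 0).

If the responding fractions are p and q, the mean shift is (p − q)v, although p + q of the cells responded. Equal fractions leave nothing. A linear classifier also struggles, because no plane puts +v and −v on one side and zero on the other. We therefore need to remove μ, enclose the unchanged cells with a curved boundary, and count those outside.

1. Background-correct and normalise the spectra over 650–1750 cm⁻¹.
2. For every cell, controls included, calculate d = x − mean(controls of the same strain and day).
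3. Plot histograms of the library's leading principal component scores, keeping both tails.
4. Label untreated sensitive cells "no effect" and those at inhibitory doses "effect", even if some look unchanged.
5. Fit a support vector machine to the full differences with K(d,d′) = exp(−γ‖d − d′‖²), tuning γ and the cost within training folds.
6. Classify the new cells and take each tube's majority. Choose the cell count by subsampling treated and control groups.
7. Estimate the MIC as the dose where "effect" starts winning. Expect wavering votes just below it.

The evidence for this behaviour comes from a few E. coli strains, so check it in Lactococcus. Hold out whole days and strains, confirm that resistant starters vote "no effect" below their MICs, and score averaging on the same folds. If one direction dominates, averaging may suffice.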